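Feeding cells carbon-13 acetate is meant to reveal which lipids they make. In trypanosome parasites grown with serum, total fatty acids appear unlabelled although synthesis is active, probably because a large pool, partly taken from the serum, drowns the new label. Any total can conceal a change in one of its fractions.

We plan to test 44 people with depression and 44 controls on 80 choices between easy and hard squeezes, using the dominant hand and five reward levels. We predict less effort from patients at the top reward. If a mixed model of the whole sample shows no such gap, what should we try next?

Ask whether this total also contains a fraction that cannot show the effect.

| Lipid labelling | Grip task |
|---|---|
| Total fatty acids | All patients |
| Newly made molecules | People who weigh the reward |
| Unlabelled pool | People who always choose hard |
| Synthesis seems absent | The deficit seems absent |

The match is incomplete, because always-hard responders also push the average upward. They can be about three times as prevalent in patients, hiding a high-reward deficit and adding an apparent low-reward excess. A more sensitive measurement would not remove that bias.

Findings are inconsistent between laboratories, so write a check into the plan. Graph each participant, count always-hard responders by group, and refit the same model without them. Because exclusion mechanically lowers the mean more in the group that loses more people, report the counts and both fits together.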